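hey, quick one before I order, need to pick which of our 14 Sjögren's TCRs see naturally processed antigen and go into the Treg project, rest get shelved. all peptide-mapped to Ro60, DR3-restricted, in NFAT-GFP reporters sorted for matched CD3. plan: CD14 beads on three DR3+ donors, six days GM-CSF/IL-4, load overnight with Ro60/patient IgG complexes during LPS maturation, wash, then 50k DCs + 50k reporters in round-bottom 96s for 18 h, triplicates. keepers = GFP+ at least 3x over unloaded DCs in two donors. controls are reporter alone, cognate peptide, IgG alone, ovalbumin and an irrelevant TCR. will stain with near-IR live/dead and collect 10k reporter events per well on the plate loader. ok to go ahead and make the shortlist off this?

Giving LPS together with the complexes could look like a problem, since mature DCs reduce uptake, but they keep capturing antigen during the first hours and load class II efficiently then. Patient IgG could alter processing, though that is a relevant route in Sjögren's. Matched CD3 limits differences in receptor expression, and 18 hours is reasonable for GFP to accumulate.

What bothers me is what the DCs have been doing before you load them. They are human cells that make their own Ro60, and they spend six days eating dying neighbors that contain it too. Through that route and autophagy, your unloaded DCs may already display Ro60 peptides on DR3. A sensitive reporter would start responding as soon as it settled against them, with no added antigen.

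Your rule puts that response in the denominator. As an illustration, a TCR giving 25% GFP-positive cells on unloaded DCs and 50% on loaded DCs fails, while one going from 1% to 4% passes. You could shelve the very receptors that recognize naturally processed Ro60 at native abundance. Ovalbumin and IgG-alone wells contain the same endogenous protein, and using three donors does not remove it. Reporter-alone and irrelevant-TCR wells would help flag the high baseline, but cannot distinguish Ro60 recognition from alloreactivity or recognition of another self peptide. That distinction matters for a Treg product.

I would order, but with two changes before shortlisting. First, add a DR3-positive presenting cell with Ro60 knocked out, alongside its unedited counterpart, using cognate peptide to show that it still presents. An edited B-cell line is convenient, although edited donor DCs are the closer match. Second, keep any TCR that either passes your current rule or responds to unloaded cells in a Ro60-dependent way, and hold those with high baselines until that is resolved. I can't say how many of your epitopes are presented endogenously, but I am fairly sure the risk is too real to discard receptors on the current ratio.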